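Ammonia dosing is meant to control pH and provide nitrogen in Pichia yeast fermentations. In diluted salts, however, the ammonium reserve is small, and secreted protein can suddenly be degraded, possibly because starving cells release proteases. Extra ammonium chloride prevents this. More generally, a supply assumed to be automatic can fall short and make a capable producer look incapable.

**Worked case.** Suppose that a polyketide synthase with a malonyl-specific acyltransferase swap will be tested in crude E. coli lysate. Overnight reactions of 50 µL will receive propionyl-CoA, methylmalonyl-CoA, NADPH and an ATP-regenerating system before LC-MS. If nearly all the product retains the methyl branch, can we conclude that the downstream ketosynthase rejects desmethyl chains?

The lysate is being trusted for malonyl-CoA, much as the pH controller is trusted for nitrogen. If it provides little, the added methylmalonyl-CoA could win by abundance, and an innocent ketosynthase would be sent for redesign.

Living, propionate-fed E. coli has this shortage. Malonyl swaps can make mainly methyl product there, and feeding malonate with the importer MatC and ligase MatB can shift the ratio over a hundredfold. For lysate, that is grounds for a check. No importer is needed, so titrate malonyl-CoA directly at fixed methylmalonyl-CoA, or add MatB with malonate, CoA and ATP. A supply limit should show as rising desmethyl yield. Withhold judgement on either domain until malonyl-CoA is demonstrably plentiful.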